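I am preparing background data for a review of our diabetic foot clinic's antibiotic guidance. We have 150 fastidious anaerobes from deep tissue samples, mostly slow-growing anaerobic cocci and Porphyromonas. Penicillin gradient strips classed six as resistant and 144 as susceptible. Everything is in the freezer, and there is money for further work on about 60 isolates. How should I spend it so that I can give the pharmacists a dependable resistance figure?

Spend most of it on the 144 susceptible isolates. Strips tend to understate penicillin MICs in fastidious anaerobes, so your 4% may leave out much of the resistance. Losing about half is plausible, but the evidence is sparse and may not carry over to your genera, so measure the loss directly.

Draw 54 of the 144 at random and add the six resistant isolates. Avoid choosing by borderline MIC, as that would distort the estimate.

Test these by agar dilution, with twofold penicillin steps spanning your existing breakpoint. Use Brucella agar containing 5% sheep blood, hemin and vitamin K, with about 100,000 colony-forming units per spot. Include reference strains and drug-free plates, and incubate anaerobically for 48 hours.

Your estimate is p + (1 − p)q. Here p is the number of the six that are confirmed, divided by 150, and q is the number of the 54 that prove resistant, divided by 54. Each miss you discover adds nearly two percentage points, so report the sampling uncertainty too. Hold off telling the pharmacists that resistance is rare until those plates are read.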